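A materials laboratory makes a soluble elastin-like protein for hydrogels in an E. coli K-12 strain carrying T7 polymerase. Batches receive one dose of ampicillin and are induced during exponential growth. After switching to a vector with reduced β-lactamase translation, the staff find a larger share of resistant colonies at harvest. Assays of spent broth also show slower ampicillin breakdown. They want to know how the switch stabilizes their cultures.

Start with how plasmid-free cells accumulate. They arise occasionally at division and then compete with carriers. Ignoring fresh losses, their ratio to carriers grows over an interval t by exp(d × t), where d is their net growth advantage.

While ampicillin is inhibitory, d is negative. Afterwards it can be strongly positive, because induced carriers are paying for protein production. Weakening the marker can therefore help by shortening the unprotected interval or by reducing d. Because d sits in an exponent, even a modest saving can matter. Both routes predict better retention in ampicillin broth, so the existing data cannot choose between them. Only the second operates without the drug, which leads to the procedure.

1. Grow each vector with and without ampicillin. Split each condition into induced and uninduced cultures to establish whether production causes the loss.

2. Take samples at induction, at intervals of a few hours, and overnight. Any positive d eventually lets plasmid-free cells dominate, so late samples can conceal a benefit.

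3. Estimate retention as R = selective colonies / plain-agar colonies at equal dilution. Verify that the selective agar kills the host while recovering all carriers. A weak marker may require 20 µg/mL in place of 100.

4. Compute G = R(new) − R(original) in each broth. This is the decisive step. If G is about equal in both, prolonged selection does not account for it. If G falls without ampicillin, selection contributes.

5. Measure directly how long the drug exceeds the host's minimum inhibitory concentration. Enzyme levels change as cells multiply, so a single half-life predicts this poorly. Protection that ends early in production should leave little room for selection.

A gain that persists without ampicillin is probably due to reduced marker burden, although this design does not prove that. It may merely delay loss, and protein yield needs its own measurement.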